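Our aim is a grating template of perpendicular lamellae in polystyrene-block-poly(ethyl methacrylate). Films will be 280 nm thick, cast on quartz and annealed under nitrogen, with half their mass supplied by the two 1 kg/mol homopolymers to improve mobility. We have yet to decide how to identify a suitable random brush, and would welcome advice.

Review: The substrate will meet a formulation rich in tiny chains, whereas neutral compositions are normally established without additives. Such chains probably seek out hard surfaces, so an orientation can win simply by letting more of them get there. Your two homopolymers could shift the useful brush range in this way, and a screen with plain diblock might discard your best surface.

In PS-b-PMMA, similar loading can invert the neat rules, giving mostly vertical lamellae and horizontal cylinders at about 70% styrene. Whether your methacrylate follows suit needs testing, so screen with the complete blend at 280 nm. Try brushes from roughly 40% to 80% styrene. Shortlist those giving in-plane GISAXS peaks at integer multiples of the primary position without a ring, and choose one whose cross-section shows lamellae standing all the way to the quartz.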